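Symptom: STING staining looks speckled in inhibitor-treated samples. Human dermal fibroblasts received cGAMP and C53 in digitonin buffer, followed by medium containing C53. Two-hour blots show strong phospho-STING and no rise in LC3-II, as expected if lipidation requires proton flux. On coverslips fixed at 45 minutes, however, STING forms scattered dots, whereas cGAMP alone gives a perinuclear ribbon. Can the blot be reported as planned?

Likely cause: C53 present during activation can hold STING in puncta upstream of the Golgi. TBK1 and STING still become phosphorylated, but STING misses the later vesicles where most LC3 is lipidated. Your blot shows only that lipidation is separable from TBK1 signaling. This arrest is not reported consistently across labs, so confirm it with a Golgi co-stain.

Remedy:

1. Stain STING and Golgin97 at 0, 30, 60, 90 and 120 minutes after cGAMP. Avoid TGN46, which activation displaces.
2. Find when the Golgi's share of total STING intensity is highest and LC3 puncta are still absent, usually 30–60 minutes in fibroblasts.
3. Deliver cGAMP in digitonin buffer for 5–10 minutes, then restore C53-free medium.
4. Introduce C53 only at the chosen time, and maintain it until lysis two hours after stimulation.
5. Run cGAMP-only, C53-only and co-treated lanes.

Verification: Confocal images should show Golgi entry and exit, and lyso-pHluorin brightening should be suppressed. Loss of LC3-II then supports a channel requirement, although other drug effects remain possible. If LC3-II persists, check whether lipidation began before dosing.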